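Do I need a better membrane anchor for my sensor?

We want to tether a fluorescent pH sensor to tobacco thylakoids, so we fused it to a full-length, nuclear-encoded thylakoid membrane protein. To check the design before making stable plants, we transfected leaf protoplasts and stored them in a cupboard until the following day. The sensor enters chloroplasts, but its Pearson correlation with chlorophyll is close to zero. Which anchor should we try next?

Give this anchor a chance in light first. In a cupboard, import can continue while thylakoid delivery stalls, making a sound design look stromal. The evidence comes from one Arabidopsis protein, so tobacco needs its own check.

Incubate half your transfected cells under growth lights and half in darkness, in W5 at 22 °C for 12 hours coinciding with the plants' day. Include stromal and inner envelope markers. If the sensor's chlorophyll correlation climbs toward 0.7 in light and the stromal marker remains distinct, keep the anchor and screen under illumination.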